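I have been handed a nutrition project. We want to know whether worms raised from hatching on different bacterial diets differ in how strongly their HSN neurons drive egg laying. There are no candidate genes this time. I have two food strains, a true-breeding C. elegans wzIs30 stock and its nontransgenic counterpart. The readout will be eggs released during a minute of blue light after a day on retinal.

First I will mate wzIs30 homozygous males to the otherwise identical nontransgenic hermaphrodites, raise the offspring on each diet, and assay only YFP-positive daughters. They will carry one copy. Two copies spoil HSN development in some worms, and since my diets act throughout development, I cannot assume equal damage in both groups. Unequal damage would look like altered signaling.

I do not know whether diet changes that susceptibility, so I will inspect HSN cell bodies, processes and vulval synapses on both foods. Each repeat gets a fresh cross, because selfing restores homozygotes.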